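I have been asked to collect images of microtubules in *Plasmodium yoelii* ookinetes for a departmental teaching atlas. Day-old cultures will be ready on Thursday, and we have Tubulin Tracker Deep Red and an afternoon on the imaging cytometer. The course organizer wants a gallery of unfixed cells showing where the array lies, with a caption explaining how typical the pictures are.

My first question is whether the dye will get inside. In *P. berghei*, it labels 4-hour zygotes but leaves intact 24-hour ookinetes nearly dark, despite their roughly 60 subpellicular microtubules. Simply adding dye could give me an empty gallery.

The evidence is thin, laboratories disagree, and mine is another species, so I need to test this by splitting a culture.

One half will get 250 µg/mL lysophosphatidylcholine for 2 minutes to partially permeabilize it, followed by a wash. The other stays untreated. My buffer throughout will be PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Both halves then get dye at 1:2000 for 45 minutes at room temperature.

Peripheral signal appearing only after treatment would point to an entry barrier. If untreated cells label well, I can skip the treatment.

I expect only some cells to light up, so I will identify ookinetes independently of tubulin signal and put the labeled fraction in the caption. I will call them unfixed, since their viability is unverified.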